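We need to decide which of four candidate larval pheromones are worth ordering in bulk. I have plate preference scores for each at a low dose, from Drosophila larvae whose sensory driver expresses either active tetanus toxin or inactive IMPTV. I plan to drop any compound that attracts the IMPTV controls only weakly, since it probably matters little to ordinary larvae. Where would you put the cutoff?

Set the cutoff using larvae that express neither toxin. IMPTV itself can reduce attraction to a level between normal and silenced, so your rule could discard a good pheromone.

Retest each compound with both existing genotypes and background-matched larvae carrying UAS-TNT and the driver's empty landing site. Rank compounds by this last group's mean preference, and estimate its difference from IMPTV with a confidence interval. Any shortfall can vary with compound and dose, so no single correction will repair the ranking. Meanwhile, treat your current scores as possible underestimates and keep all four candidates.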